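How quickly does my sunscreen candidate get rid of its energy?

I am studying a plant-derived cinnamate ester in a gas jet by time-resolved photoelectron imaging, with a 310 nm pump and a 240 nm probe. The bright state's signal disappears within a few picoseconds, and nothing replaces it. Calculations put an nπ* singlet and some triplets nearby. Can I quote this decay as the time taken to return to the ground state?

Not yet, because the signal also disappears when molecules enter a state you cannot ionize efficiently. Ionization tends to take away the excited electron while preserving the hole. An nπ* state therefore needs a cation with a lone-pair hole, which may lie well above the lowest cation state.

Calculate the dominant configuration of each singlet and triplet, paying particular attention to triplets with no low-lying singlet counterpart. Find the cation with the same hole, and compute its energy above the excited state at that state's geometry. Subtract this gap from your 5.17 eV photon energy. If little or nothing remains, population could linger there unseen.

For any such state, use an extreme-ultraviolet probe, or run transient absorption in cyclohexane with the same 310 nm pump. An excited-state band that outlasts your photoelectron signal, together with delayed bleach recovery, would point to an intermediate. Cooling and isomer formation can also delay recovery, so compare calculated spectra and try another solvent. The energy estimate only establishes a possibility, and solution lifetimes cannot be quoted for your jet.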